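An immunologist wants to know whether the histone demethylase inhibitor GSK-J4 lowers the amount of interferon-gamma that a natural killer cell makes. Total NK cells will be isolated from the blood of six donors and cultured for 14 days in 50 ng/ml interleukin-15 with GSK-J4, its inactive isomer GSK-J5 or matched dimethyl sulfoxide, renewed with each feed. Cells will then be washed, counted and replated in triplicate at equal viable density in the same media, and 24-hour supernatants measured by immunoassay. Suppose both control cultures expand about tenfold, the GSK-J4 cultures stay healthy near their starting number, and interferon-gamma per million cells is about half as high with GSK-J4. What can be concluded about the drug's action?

Replating at equal viable density corrects for cell number, but I'd ask whether you are still comparing the same kinds of cell. Blood NK cells are roughly 90% CD56-dim and 10% CD56-bright. The bright cells proliferate much more readily in IL-15 and generally make more interferon-gamma in response to cytokines. After tenfold expansion, your controls will be dominated by descendants of the best responders, while the GSK-J4 cultures may remain close to the starting mixture.

That could account for the whole effect. As a rough illustration, suppose bright-derived cells reach 50% of the controls but stay at 10% with the drug, and make five times as much cytokine as the rest. Average output would be 3.0 units in controls and 1.4 with GSK-J4. You would see a halving with no change in what either type of cell produces.

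Even within a subset, you would be comparing large, cycling blasts with cells that have barely divided. That difference in size and biosynthetic activity could also plausibly give twofold. GSK-J5 and solvent don't resolve either problem, because both allow expansion.

You can conclude that GSK-J4 prevents net IL-15-driven expansion, and that the resulting population secretes half as much per cell. You cannot yet conclude that it lowers production by a given NK cell, although it may well do so. To test that, sort fresh bright and dim cells and treat them for 24–48 hours, before appreciable division. Measure secretion alongside intracellular interferon-gamma, with viability and division-tracking dyes. Sorting first matters because IL-15 raises CD56 on dim cells. You could also expand one untreated culture and split it into the three treatments for a day. A fall within matched subsets and division states would show suppression of production, whereas its absence would point to altered outgrowth or a slower change in cell state.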